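# Stable otoacoustic emissions can hide extensive outer hair cell loss

In aging mice that keep good hearing but slowly lose outer hair cells (OHCs) from the apex, distortion product otoacoustic emissions (DPOAEs) can stay nearly youthful with roughly half to three quarters of the OHCs missing at the nominally matching place. Anyone who reads stable amplitudes as preserved cells can greatly overestimate survival.

The cause is unknown. Survivors with normal stereocilia may suffice to sustain the emission. Alternatively, it may come from better-preserved cells nearer the base, through spread of excitation or an ill-fitting frequency map. Either way, a DPOAE sums activity over a stretch of cochlea and cannot establish local survival.

The mismatch occurs at 8 and 16 kHz in two-year-old male MSM/Ms mice. Its size and location shouldn't be assumed for other strains or stimulus levels. In aging C57BL/6J males, which lose OHCs from both base and apex, emissions disappear. In any similar model, keep fixed cochleae by default.

## Measure survival directly

Count OHCs as well as recording DPOAEs. Counting reveals loss that emissions miss, but it is terminal, takes a few days and does not show whether survivors work. The ages and positions below are a workable scheme.

1. Collect cochleae at 2, 10, 18 and 24 months, ideally from the recorded ears.
2. Label them with anti-myosin VI antibody at 5 μg/mL and phalloidin at 4 units/mL.
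3. Sample at 0.4, 1.0, 2.0 and 4.3 mm from the apex, nominally 4, 8, 16 and 32 kHz. A healthy base cannot stand in for the apex.
4. Count inner and outer hair cells separately over 100 μm at each place.
5. Calculate percent survival as 100 × count / mean count at the same place in 2-month-old mice. Use the same strain, because starting numbers differ.
6. Compare survival with amplitude change at each recorded frequency. Do not dismiss low counts because emissions look normal.

## Decide what to claim

Before relying on DPOAEs as a survival screen, record about five young and five old mice at usual and lower stimulus levels, then count those ears. If counts and amplitudes fall together, screen with DPOAEs and count occasionally. If only counts fall, use histology. If neither falls, sensitivity remains untested. Whether lower levels expose hidden loss isn't established.

DPOAEs alone are enough to report that emissions were maintained or lost under the conditions tested. A large fall, with the probe and middle ear checked, is good evidence of impaired cochlear amplification, though not of cell death. If your conclusion concerns survival, count the cells. If you cannot, report the amplitudes and state that substantial OHC loss cannot be excluded.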